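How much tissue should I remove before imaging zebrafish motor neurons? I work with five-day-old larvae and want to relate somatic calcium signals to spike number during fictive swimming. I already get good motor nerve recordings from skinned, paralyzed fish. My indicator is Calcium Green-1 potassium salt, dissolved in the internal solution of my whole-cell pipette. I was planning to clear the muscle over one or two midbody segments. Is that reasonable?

Go ahead and clear that small window of muscle. Keeping muscle intact matters when you load many motor neurons by bathing a skinned larva in AM dye for an hour. There, uptake is thought to run through peripheral motor axons, so deeper dissection risks cutting the route and letting dye reach interneurons. Your indicator enters one soma through a pipette, and that pipette needs access to the cord.

1. Anesthetize the larva in 0.02% tricaine, pin it on its side through the notochord and peel the midbody skin.
2. Paralyze it with 0.1 mM α-bungarotoxin, then rinse.
3. While it is still anesthetized, loosen the muscle over one or two segments with a fine needle and aspirate the fibers gently. Avoid the ventral roots.
4. Replace the bath with tricaine-free recording solution. Put your nerve electrode on an intact intermyotomal cleft a few segments away and confirm that the fish produces swim bursts.
5. Approach a ventral soma with light positive pressure, form a gigaohm seal and break in. The salt does not readily cross membranes, so spilled dye should mostly wash away.
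6. Wait for resting fluorescence to level off, because continued filling would shift your baseline.
7. Acquire images at 20 Hz or faster, synchronized with the current-clamp and nerve recordings.
8. Subtract background and compute ΔF/F = (F − F0)/F0, taking F0 from about ten quiet frames before each episode. Plot the response against the number of spikes.
9. Confirm the cell's identity by following its filled axon out of the cord. Some interneurons are also ventral and fire in time with swimming, so those features alone cannot settle it.

Keep the indicator concentration the same between cells, since it buffers calcium and changes the size and decay of the signals. Watch for saturation during long bursts, too.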